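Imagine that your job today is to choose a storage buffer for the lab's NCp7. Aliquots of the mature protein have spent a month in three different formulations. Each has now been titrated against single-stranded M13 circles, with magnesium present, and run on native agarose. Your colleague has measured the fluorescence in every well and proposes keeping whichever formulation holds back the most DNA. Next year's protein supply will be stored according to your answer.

Before you rank anything, ask what healthy protein should do. That circle is a sprawling coil. NCp7 ties its segments together, and in dilute solution it shrinks the coil enough to overcome the mass it adds and the charge it cancels. Your best evidence of good protein is therefore a band running ahead of naked DNA.

What is in the well, then? It is aggregated material, the product of a separate step. Even a mutant that cannot bind zinc aggregates DNA, although it never accelerates it. Your colleague's score could reward a damaged preparation.

So let us set up the comparison properly. First, fix the absolute concentration, because matching ratios is not enough. Take DNA at 1 ng/µL and multiply by three to get about 3 µM nucleotides. Second, bring every reaction to 100 mM NaCl, 1 mM magnesium and pH 7.4, counting whatever the storage buffer contributes. Low salt or missing magnesium will push you towards aggregates. Give every tube 30 minutes at 37 °C, since extra time does the same.

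Third, titrate from zero to about 0.6 µM protein. You expect the greatest speed at around 0.3 to 0.4 µM, or one protein for eight to ten nucleotides, with smearing beyond it. Use a 1% gel, 25 cm long, in half-strength TBE, at 3 V/cm for 17 to 18 hours, and stain at the end.

Fourth, look above and below the control. Faster means compacted, slower suggests coated, and smeared suggests aggregated. Interpret a stationary band from the rest of its series. Note any linear DNA, which clumps more easily.

Finally, dilute both partners together to see whether smear gives way to fast band, and confirm compact particles by microscopy or scattering. Now you can choose. Keep the formulation whose protein reaches full acceleration at the dose closest to that of fresh protein.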